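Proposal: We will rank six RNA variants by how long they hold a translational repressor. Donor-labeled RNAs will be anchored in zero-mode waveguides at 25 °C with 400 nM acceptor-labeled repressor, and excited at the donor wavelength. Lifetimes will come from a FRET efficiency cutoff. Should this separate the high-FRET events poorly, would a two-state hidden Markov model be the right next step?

Review: Both analyses credit the anchored molecule with everything retained near it. Yet a support has abundant weak binding sites, and their combined catch can pass for recognition. Beads bearing DNA designed to capture lead, for instance, retain several metals from dilute buffer whatever the DNA's sequence.

Here the waveguide surface will collect repressor. The resulting signal can bridge the gaps between real visits, making a briefly bound variant seem to hold on. A Markov model fitted to efficiency inherits that error.

Stuck protein raises acceptor intensity (A), even with donor-only excitation, but does not lower donor intensity (D). Please classify frames by A × (D − D0)² instead, with D0 the median of that molecule's unbound donor plateau. Exclude donor blinks and bleaching first. Because wells differ in brightness, set one threshold per trace, above the near-zero baseline and below the clearly anticorrelated events. A nonbinding RNA with 400 nM labeled repressor should then give essentially no events.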